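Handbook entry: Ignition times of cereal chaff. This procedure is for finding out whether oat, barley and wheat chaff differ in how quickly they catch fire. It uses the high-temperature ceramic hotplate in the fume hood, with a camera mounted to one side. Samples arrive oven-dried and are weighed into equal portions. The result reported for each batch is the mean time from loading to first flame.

1. Hold the chaff on wire mesh about 1 cm above the plate. Direct contact can light thin fuel instantly, erasing differences that extra replicates cannot recover.
2. Aim for 370–400 °C at the empty mesh, checked by thermocouple, because the dial does not describe the sample position.
3. Try the finest and coarsest batches, since these settings are borrowed from grass leaves on another heater. Raise the mesh if flaming is immediate, and lower it if chaff only smoulders.
4. Clamp the height once delays clearly exceed loading time, so that all batches receive equal heating.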